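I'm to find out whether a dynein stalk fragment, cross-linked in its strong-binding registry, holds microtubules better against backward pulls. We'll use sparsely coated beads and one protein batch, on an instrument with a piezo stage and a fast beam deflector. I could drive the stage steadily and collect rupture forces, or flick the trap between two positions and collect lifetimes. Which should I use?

Lifetimes would be easier to analyze, but that route includes a near-instant rise in load that the analysis never sees. Whenever a measurement begins with a jolt, the thing measured may no longer be in its original state. Matching the loads afterward can't guarantee otherwise.

The deflector would be my jolt. Without cross-links, the stalk fragment shows a forward bias under jumps that disappears under slow loading, perhaps because the spike changes how the bond fails. I don't know that cross-linking prevents this. I expect a modest real asymmetry from my construct, and jumps might exaggerate it without my being able to tell.

I'll use the stage. With the trap stationary at 0.06 pN/nm, sweeps at 90 nm/s give a nominal 5.4 pN/s. I'll reject attachments formed before the bead has returned to center. Because compliance lowers the loading rate, I'll measure r(F) over the 200 ms preceding each rupture. Then I'll compute the release rate k(F) = r(F)p(F)/S(F) from the rupture-force density p and surviving fraction S, bootstrap the intervals, and compare forward and backward rupture forces by a Kolmogorov–Smirnov test.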